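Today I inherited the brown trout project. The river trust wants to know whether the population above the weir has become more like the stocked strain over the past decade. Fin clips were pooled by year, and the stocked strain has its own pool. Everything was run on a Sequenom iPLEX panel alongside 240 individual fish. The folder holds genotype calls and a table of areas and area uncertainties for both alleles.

Any trend I report will rest on small frequency shifts, so I need to get the peak arithmetic right. A missing allele often picks up some area anyway. With raw ratios, a weak pool could appear to carry a stocked allele that it lacks.

I'll therefore take the uncertainty off each area in all samples, calling the A result x and the B result y. That should draw homozygotes together and leave heterozygotes nearly where they were. Totals under about 3 become missing, leftover negatives become zero, and p is atan2(y, x)/(π/2) in radians.

Even then, homozygotes may sit well inside 0 and 1, so balancing heterozygotes alone won't do. At each SNP I'll map the individual fish's AA, AB and BB means to 0, 0.5 and 1, join them with straight lines, and read off the pools, clamping at either end. Only then will I compare years with the stocked strain.

Subtraction hasn't been shown to improve downstream accuracy, and it could erase a rare stocked allele. I'll compare cluster plots both ways and inspect those faint peaks.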